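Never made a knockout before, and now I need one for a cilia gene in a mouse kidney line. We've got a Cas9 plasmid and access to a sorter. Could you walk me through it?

I'd transfect Cas9 with two guides, sort single cells and validate three independent clones. Allow two to three months. I'm assuming an IMCD3-like line and a plasmid with a guide cloning site and GFP. If yours lacks these, cotransfect a guide vector carrying a fluorescent marker.

1. Confirm that your cells ciliate and express the gene. Grow them to confluence, serum starve for 24 to 48 hours and stain for ARL13B and acetylated tubulin. Look the gene up in untreated controls from a few unrelated RNA-seq datasets for the line, then run intron-spanning qPCR on your starved cells with positive and no-RT controls. Values consistently below about one part per million, or a Cq in the mid-thirties, are rough warning signs. If it's essentially absent in your cells, choose an expressing line, since a knockout would tell you little.

2. Choose three or four guides with CRISPOR, targeting an early coding exon shared by all isoforms, away from the start codon. Pairs about 100 to 300 bp apart give a deletion visible by PCR, ideally one that shifts the frame. Clone and sequence them, and test your genotyping primers now.

3. Transfect at about 70% confluence, using 2.5 µg DNA per well of a six-well plate with Lipofectamine 3000. Include a no-guide control.

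4. At 48 hours, sort single GFP-positive cells into three or four 96-well plates containing 50% filtered conditioned medium. Keep a bulk population too, and check it for the deletion before investing in clones.

5. After two to three weeks, duplicate 24 to 48 clones for freezing and genotyping. Sequence the candidates, preferably by amplicon sequencing, since these lines can carry extra gene copies. Every allele must be disrupted.

6. Confirm protein loss by western blot or staining, then score cilia frequency and length in at least 100 cells per clone across three experiments.

Ciliation varies considerably between clones and with density, so compare against several control clones at matched confluence. Rescue by re-expressing the gene at a modest level is your strongest evidence, as overexpression can itself alter cilia.

If transfection is poor, electroporate Cas9 protein with synthetic guides. If single cells don't survive sorting, use limiting dilution. If you only ever recover clones with an intact or in-frame allele, the gene may be needed for growth, and siRNA or CRISPRi is the better route.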